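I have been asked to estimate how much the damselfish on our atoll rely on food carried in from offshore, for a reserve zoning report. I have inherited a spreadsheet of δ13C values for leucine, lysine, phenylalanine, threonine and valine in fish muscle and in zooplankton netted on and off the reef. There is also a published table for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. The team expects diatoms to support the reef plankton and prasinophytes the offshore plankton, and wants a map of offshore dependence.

My first instinct is to keep the shared columns, run a linear discriminant analysis and trust the published separation. But that separation was obtained with isoleucine, which my spreadsheet lacks. On my five amino acids, I should expect diatoms and prasinophytes to overlap, and the whole map rests on that pair. Every fish would still get a label, so I could end up mapping noise. Missing lysine would have been tolerable, since all four groups separate without it.

1. I will first ask whether isoleucine can be recovered from the chromatograms or measured in leftover tissue. This matters more than any later choice.
2. I will centre each culture and animal by subtracting its own mean δ13C over an identical panel. The centred values sum to zero, so I can then drop one column for fitting without losing information.
3. I will fit the cultures with all six amino acids and with my five, recentring each time, and compare leave-one-out confusion matrices pair by pair. Overall accuracy could hide the merger. The evidence for it comes from one library, so I need my own error rate.
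4. If the pair merges and isoleucine is unobtainable, I can only report a pooled source, which is useless for this map. I would instead compare individual centred amino acids between reef and offshore samples, checking whether reef values are higher in phenylalanine and lower in threonine and lysine.
5. Since zoning really concerns habitat, I will also try training on the zooplankton of known origin, requesting phenylalanine and lysine δ15N and cross-validating. Nitrogen alone is ambiguous because both reef and deep values are elevated.
6. I will check each fish's distance from the training clusters, especially as the cultures omit cyanobacteria. The report must describe resemblance, because these labels are not diet percentages.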